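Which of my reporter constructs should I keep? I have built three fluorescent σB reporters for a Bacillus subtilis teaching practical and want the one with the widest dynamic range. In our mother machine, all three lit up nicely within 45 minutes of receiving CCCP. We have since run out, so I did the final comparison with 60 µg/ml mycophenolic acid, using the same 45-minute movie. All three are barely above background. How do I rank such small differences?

Don't rank them yet, because your movie ended hours before the response was complete. CCCP blocks ATP production directly, and at 40 µM it gives a transient signal that is halfway up in around 20 minutes. Mycophenolic acid depletes guanine nucleotides, which probably explains why your dose needs around 190 minutes to get halfway. At 45 minutes, you are mostly comparing background.

Record again, taking a frame every 10 minutes for at least 10 hours after the drug reaches the cells. A dye run will tell you that arrival time. For each construct, calculate (mean signal − baseline)/(maximum − baseline) and find where it remains above about 0.9. This response is sustained, so a late reading is the safer choice.

Pick four to six frames where all three mean traces are flat, average them for each lineage, and subtract that lineage's pre-drug signal. Rank the constructs on those values, with a DMSO control alongside. The times I quoted come from a single setup, so let your own curves set the window.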